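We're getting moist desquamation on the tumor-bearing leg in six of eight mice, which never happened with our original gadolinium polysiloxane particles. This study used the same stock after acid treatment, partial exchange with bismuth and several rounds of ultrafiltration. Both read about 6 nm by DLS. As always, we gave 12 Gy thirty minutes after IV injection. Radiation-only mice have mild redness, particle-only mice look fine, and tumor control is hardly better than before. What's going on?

My best bet is that thirty minutes is now too early, with more metal in blood and skin when you irradiate. Your controls point to local radiosensitization.

1. Reprocessing may remove the smallest particles or change surface chemistry. Renal filtration falls steeply around 6 to 8 nm, so a 1 to 2 nm shift that DLS misses could prolong circulation by hours. Test that by sizing both stocks using Taylor dispersion with ICP-MS detection. Bismuth also absorbs kilovoltage photons more strongly than gadolinium overall. Check dosing too, since matching on gadolinium alone would mean injecting extra particles.

2. Acid treatment may have left loosely bound metal or fragments that distribute into normal tissue or impair renal clearance. Bismuth hydrolyzes readily, so it can survive washing without being chelated. Challenge an aliquot with DTPA, ultrafilter, and measure both metals against the original stock. If more comes through, add a chelator wash and repurify.

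3. Residual acid or endotoxin could aggravate the injury, though healthy particle-only mice make this less likely. Check both, then buffer-exchange or remake as needed.

Even if sizes match, the most informative experiment is ICP for both metals in leg skin, tumor, blood, kidney and liver at 30 minutes and 1, 4 and 24 hours, with three mice per formulation and time. Choose an interval when blood and skin levels have fallen but tumor remains high, which may be well after peak uptake. High skin levels at the injected Bi:Gd ratio suggest intact particles, while a shifted ratio suggests released metal.

Pause irradiations and get veterinary wound care and analgesia for the affected mice. If no interval improves the tumor-to-skin ratio, load bismuth into added free chelators without acid stripping, or return to the original particles.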